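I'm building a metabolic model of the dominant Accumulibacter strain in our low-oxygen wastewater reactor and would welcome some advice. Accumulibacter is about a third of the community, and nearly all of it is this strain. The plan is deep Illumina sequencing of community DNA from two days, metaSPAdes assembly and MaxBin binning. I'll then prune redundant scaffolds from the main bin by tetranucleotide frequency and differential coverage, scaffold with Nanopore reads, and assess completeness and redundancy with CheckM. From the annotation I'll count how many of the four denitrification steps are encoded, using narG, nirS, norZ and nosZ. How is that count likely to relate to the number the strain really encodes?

Binning by composition and coverage works best on abundant, nearly clonal populations without close relatives at similar depth. This strain fits those assumptions well.

Contigs from other denitrifiers could still enter the bin and falsely complete the pathway, and CheckM would miss them if they carried no marker genes. However, they would have to resemble Accumulibacter in composition and match its very high coverage on both days. Few neighbours could do that, and Nanopore reads can confirm each gene's chromosomal position. Losing a real gene during pruning is also unlikely with such deep coverage and long-read scaffolding.

The marker list makes a separate assumption, that each step uses the named enzyme. Some Accumulibacter reduce nitrate with periplasmic NapAB and lack NarG, which would leave the count one short. Nothing given shows that this applies here, and the same annotation will settle it.

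The count will most likely equal the number of steps the strain encodes, and a count of four would be credible. Before scoring any step as absent, search the bin and discarded scaffolds for the missing gene and its alternatives, especially napA, and also nirK and norBC.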